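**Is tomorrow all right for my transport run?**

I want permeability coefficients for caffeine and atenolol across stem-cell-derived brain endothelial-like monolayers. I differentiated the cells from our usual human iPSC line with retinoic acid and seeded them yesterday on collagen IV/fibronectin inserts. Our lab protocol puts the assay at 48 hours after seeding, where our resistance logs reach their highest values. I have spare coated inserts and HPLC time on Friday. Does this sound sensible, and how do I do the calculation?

**Best answer:** Yes, run it tomorrow. The 48-hour schedule causes trouble with brain endothelial-like cells made from mouse embryonic stem cells, which need about a week of daily feeding before they are tight. Yours are human iPSC-derived, and your own logs put their peak at two days. Waiting a week could mean measuring a barrier that has already declined.

1. Make the medium change that your protocol specifies today.
2. Tomorrow, measure resistance across every monolayer and a coated cell-free insert, at a consistent temperature. Subtract the blank and multiply by membrane area. Apply your lab's normal acceptance threshold for this line.
3. Equilibrate the accepted inserts in warm transport buffer. Allow at least three per compound, and set up cell-free inserts in the same way.
4. Add each drug to the upper chamber and keep a sample of the dosing solution. Include a leak marker of comparable size, such as sodium fluorescein, in parallel wells.
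5. Incubate at 37 °C with gentle shaking. Sample the lower chamber at several times, for example every 15 minutes for an hour. Replace what you remove and account for it in the cumulative amount. Caffeine and the blank filters may need earlier sampling.
6. Read resistance again at the end, and sample the upper chamber so that you can check recovery.
7. Plot cumulative amount against time and take the slope of the initial linear portion, dQ/dt. Then Papp = (dQ/dt)/(A × C₀), with A the membrane area and C₀ the starting donor concentration.
8. Account for the filter using 1/Pe = 1/Papp − 1/Pblank. If caffeine crosses nearly as fast as it crosses the blank, this correction becomes unstable, so report Papp as well.

Caffeine should cross much faster than atenolol. Compare the leak marker with your lab's usual range, and keep Friday's HPLC slot.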